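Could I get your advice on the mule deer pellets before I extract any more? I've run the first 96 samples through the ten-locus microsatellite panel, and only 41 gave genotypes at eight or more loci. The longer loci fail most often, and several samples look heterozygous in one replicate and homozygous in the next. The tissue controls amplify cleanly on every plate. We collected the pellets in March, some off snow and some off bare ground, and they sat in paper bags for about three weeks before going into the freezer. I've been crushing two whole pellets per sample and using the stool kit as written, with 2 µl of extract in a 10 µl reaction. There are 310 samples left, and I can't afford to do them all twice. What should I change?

Stop crushing whole pellets and extract only the surface. The deer cells are in the outer coating, while the interior mostly adds plant inhibitors. Gently rock three or four pellets in enough lysis buffer to wet them for 10 to 15 minutes, extract the wash, and elute in 50 to 100 µl. Use a multiplex master mix with BSA at about 0.4 µg/µl.

Failing long loci and allelic dropout point mainly to scarce, degraded DNA, probably from pellets sitting damp, with inhibition second. To separate them, rerun a dozen poor extracts neat and diluted 1:5. Improvement with dilution means inhibition, while worse results mean too little template. Compare success for snow and bare ground too, and run the better group first, leaving moldy samples out.

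Before committing the 310, try the wash on spare pellets from about 16 samples you've already run, both good and bad. If long loci still fail, switch to markers under about 200 bp.

To save money, extract once, screen with two short loci, and drop the failures. Replicate only the PCRs, accepting heterozygotes seen twice and homozygotes seen three times. For individual identification, your best six or seven loci may suffice if the sibling probability of identity is below 0.01.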